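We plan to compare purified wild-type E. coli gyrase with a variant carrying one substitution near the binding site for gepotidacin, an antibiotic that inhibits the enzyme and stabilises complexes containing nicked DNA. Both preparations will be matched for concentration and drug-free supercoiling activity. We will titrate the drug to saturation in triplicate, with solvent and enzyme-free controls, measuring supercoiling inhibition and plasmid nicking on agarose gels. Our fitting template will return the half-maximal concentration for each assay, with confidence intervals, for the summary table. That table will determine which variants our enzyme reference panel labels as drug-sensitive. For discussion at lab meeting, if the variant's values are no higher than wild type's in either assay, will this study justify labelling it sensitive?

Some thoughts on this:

Gepotidacin does two things to gyrase. It stops supercoiling, and it holds the enzyme on cleaved DNA, turning it into a source of damage. Your label needs to reflect both, so it matters whether the table could miss a change in either.

Unequal amounts of active enzyme could shift the apparent potency, but matching both concentration and drug-free activity makes a large difference unlikely. Solvent could inhibit gyrase, and the plasmid or drug stock could contribute background nicks, but your controls cover those possibilities. Contaminating nuclease would show up in the enzyme lanes without drug. None of these worries me much.

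The fitting is more troublesome. A half-maximal concentration tells you where a curve reaches half of its own plateau, and says nothing about the height of that plateau. Suppose, for illustration, that wild type nicks 40 percent of the plasmid at saturation and the variant nicks 5 percent, with both reaching halfway at the same concentration. Your table would show identical values, although the variant produces one eighth of the damage. A substitution near the site could plausibly do this by leaving binding intact while making the bound enzyme less likely to remain in the cleaved state.

The supercoiling assay would not necessarily expose that, because bound drug can block turnover without trapping much nicked DNA. Matching drug-free activity does not exclude it either, since supercoiling needs only fleeting cleavage. You could therefore meet your criterion in both assays with an enzyme that is poorly poisoned.

So no, those values alone would not justify the label. I am sure of the gap in the criterion, though I cannot say whether this variant falls into it. Add the maximum background-subtracted fraction of plasmid nicked, with its confidence interval, to the table, and call the variant sensitive only if that plateau and the potencies are comparable to wild type's. Your saturating titrations will already contain the numbers.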